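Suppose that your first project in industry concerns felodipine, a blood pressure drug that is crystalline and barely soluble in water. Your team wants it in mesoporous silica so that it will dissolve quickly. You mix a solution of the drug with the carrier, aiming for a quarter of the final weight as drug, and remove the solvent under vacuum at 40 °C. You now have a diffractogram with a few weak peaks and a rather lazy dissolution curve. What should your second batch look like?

Many of you will want less drug or another solvent. The first thing to raise, though, is the evaporation temperature. As solvent leaves, the drug can either adsorb in the pores or crystallize. A cool solution saturates sooner, which probably gives crystals their chance. And you cannot simply turn up the bath, because under vacuum the liquid goes on boiling at a low temperature.

Begin by confirming that the drug tolerates heat. If it does not, choose a lower-boiling solvent or the highest temperature it can stand. Dissolve it fully in a good solvent and add the silica. Now comes the decisive step. Leave the system vented, rotate at about 50 rpm, and evaporate at the atmospheric boiling point until the visible liquid has gone, allowing up to about half an hour. After that, and no sooner, dry below 10 mbar for 30 minutes and measure residual solvent. The best temperature for that drying is not established.

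Examine the powder, fresh and after storage, by both calorimetry and X-ray diffraction, since calorimetry can overlook traces of crystal. Even nearly amorphous powders can release very differently, so also run non-sink dissolution, continuing for two hours to catch precipitation.

To compare your hot and cool batches, take the difference in percent released at each time point, square it, and average the squares to get D. Then calculate f2 = 50 log10[100/√(1 + D)]. Anything below 50 tells you that the profiles differ, and the curves show which is faster. Settle the loading last, reducing it if crystals persist or grow in storage.

You do need that comparison. This approach rests on fenofibrate in one silica at laboratory scale, the mechanism is inferred, and the effects of temperature and pressure have not been separated. Your own curves must decide for felodipine.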